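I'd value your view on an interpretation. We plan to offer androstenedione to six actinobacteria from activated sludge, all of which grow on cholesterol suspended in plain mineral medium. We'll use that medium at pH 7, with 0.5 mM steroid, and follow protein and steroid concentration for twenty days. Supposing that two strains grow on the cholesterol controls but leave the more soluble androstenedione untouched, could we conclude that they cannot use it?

Your argument carries a condition that works for one substance over to another, and treats any difference as intrinsic. But a shared setting can lie within one candidate's working range and outside the next one's. In molecular simulations, a single charge correction can serve magnesium well while understating calcium binding, probably because bound calcium holds on to more charge. The apparent selectivity then comes from the method.

In your flasks, carrier-free delivery is that single correction, and it could manufacture a preference for cholesterol. You might spend months looking for a metabolic defect that isn't there.

I don't know that androstenedione behaves this way. However, a bacterium can grow on bare cholesterol yet need cyclodextrin for testosterone, despite testosterone's greater solubility. Other pairings need tyloxapol specifically. The mechanism is unsettled, so the requirement has to be found for each strain with each steroid.

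Before concluding anything, run those two strains on androstenedione alone, with 0.5–1.5% methyl-β-cyclodextrin, and with 0.05–0.5% tyloxapol, at levels they tolerate. Compare protein with matching steroid-free cultures, and whole-culture steroid with uninoculated flasks. If delivery is the obstacle, a suitable carrier should restore growth and removal together. If none does, report growth as not detected under those three conditions.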